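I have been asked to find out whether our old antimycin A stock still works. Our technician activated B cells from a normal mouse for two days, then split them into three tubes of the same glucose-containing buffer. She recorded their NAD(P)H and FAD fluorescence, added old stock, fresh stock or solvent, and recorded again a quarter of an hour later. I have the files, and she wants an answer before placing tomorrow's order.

Could poorer respiration push the ratio upward here? That can happen when B cells live with defective mitochondrial DNA replication and fail to gain NAD(P)H on activation, although labs disagree and I would test it in any such mutant. These cells were healthy until fifteen minutes before the reading, so I can treat this as an ordinary acute block. I will compute FAD/(NAD(P)H+FAD) from the medians and check that fresh drug raises NAD(P)H and lowers the ratio against solvent. If the old stock matches it, it works at this dose.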